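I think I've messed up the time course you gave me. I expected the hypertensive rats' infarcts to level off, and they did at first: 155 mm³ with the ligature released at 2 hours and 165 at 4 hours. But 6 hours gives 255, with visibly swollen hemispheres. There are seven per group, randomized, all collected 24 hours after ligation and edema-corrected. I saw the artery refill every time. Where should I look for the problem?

You may not have messed up anything. My best bet is real injury from late reperfusion. The plateau only means that reflow has stopped helping. By 6 hours it can do harm, leaving larger 24-hour infarcts than permanent occlusion, possibly because blood returns through damaged vessels and causes swelling and bleeding. Check your slices for hemorrhage, and stain for IgG leakage if you have tissue left.

This overshoot isn't seen everywhere, so the deciding experiment is 6-hour release alongside permanent ligation with sham release, both collected at 24 hours. If permanent infarcts stay near 165 mm³, reperfusion is adding damage. If they approach 255, the infarct was still growing and the plateau was only apparent.

Also compare temperatures, blood gases, glucose and anesthesia times, since longer procedures can add injury. If they differ, match them next time. Remeasure blind, using contralateral volume minus surviving ipsilateral tissue, and check whether one or two rats drive the mean. Severe swelling can distort even corrected volumes, so report it separately and use a later endpoint before claiming lasting tissue loss.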